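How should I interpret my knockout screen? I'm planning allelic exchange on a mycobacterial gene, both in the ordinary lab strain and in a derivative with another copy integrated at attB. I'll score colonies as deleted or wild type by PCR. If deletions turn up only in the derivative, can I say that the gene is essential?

Not yet, because a mutant you couldn't isolate may still be viable. The Mycobacterium smegmatis pdtaS deletion, recovered that way, grows almost normally once its second copy is removed.

Try replacing the integrated copy in your confirmed deletion strain. Transform in parallel with equal amounts of a differently marked attB vector, either empty or carrying your gene, and select only for the new marker. Verify loss of the old marker, and that nulls have no intact copy. Then compare verified swaps per microgram. If only the gene-carrying version swaps in, argue for essentiality. If both do about equally, call the gene dispensable under your conditions.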